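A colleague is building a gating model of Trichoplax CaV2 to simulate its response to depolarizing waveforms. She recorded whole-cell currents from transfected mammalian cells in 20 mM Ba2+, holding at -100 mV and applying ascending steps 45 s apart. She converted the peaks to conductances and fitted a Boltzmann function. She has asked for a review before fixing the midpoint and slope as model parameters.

These parameters should be measured again before they enter the model. When Ba2+ carries the current, Trichoplax CaV2 responds less with each pulse, and even a full minute at -100 mV does not prevent it. Because voltage rose with sweep number, her fit mixes voltage dependence with this loss. The midpoint is probably too negative, and every simulation would inherit the error.

The remedy is to begin each test step directly from a 50 ms hyperpolarization to -200 mV. Each new sweep should contain a baseline at -100 mV, that prepulse, a test step of about 200 ms, and a return to -100 mV. She can cover -50 to +80 mV, starting with 30 s rests and monitoring leak for seal damage.

She should first confirm that repeated +10 mV steps give constant peaks with the prepulse, and compare them with steps lacking it. She can then refit the new conductances. Since the reason the prepulse works is unknown, the model description should state the protocol without assigning it a mechanism.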